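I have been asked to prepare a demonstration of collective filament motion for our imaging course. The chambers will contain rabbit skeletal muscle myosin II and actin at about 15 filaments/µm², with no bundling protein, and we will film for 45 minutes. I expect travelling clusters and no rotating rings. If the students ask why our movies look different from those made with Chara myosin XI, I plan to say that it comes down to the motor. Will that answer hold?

Before blaming a motor, I should think about when that would be unfair. A fast plant myosin that steers filaments along curves can look incapable of making rings simply because its chamber holds too much actin. With the Chara motor, going from about 15 filaments/µm² to several times that shifts the pattern towards streams, and rings become sparse and late. Faced with such a chamber, I would lower the actin before saying anything about the protein.

My chambers, though, will contain skeletal muscle myosin II without a bundling protein. That combination gives moving clusters instead of rings even at moderate density, and moderate density is what I am planning. Clusters will be its normal behaviour, so I have no reason to spend course time on an actin dilution series in search of hidden rings.

All I need is the ordinary preparation, with smoothly gliding filaments and illumination gentle enough to last through the movie. I will keep the loading as planned and tell the students that the motor accounts for the difference.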